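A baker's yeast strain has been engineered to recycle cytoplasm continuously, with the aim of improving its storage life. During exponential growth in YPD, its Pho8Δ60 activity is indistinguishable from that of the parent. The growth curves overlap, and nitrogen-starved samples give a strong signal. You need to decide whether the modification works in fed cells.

Arrest both strains with 200 mM hydroxyurea, then compare protein-normalized activity at zero, four and eight hours. Rapid division can dilute activated reporter nearly to background even when growth rates match, and starved controls escape this dilution. A rise confined to the engineered strain supports constitutive autophagy, while a rise in the parent signals confounding drug stress. Because support comes from one Atg13 allele, verify in your strain that growth slows and Sch9 Thr737 stays phosphorylated, indicating active TORC1. Until then, record the negative as inconclusive.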